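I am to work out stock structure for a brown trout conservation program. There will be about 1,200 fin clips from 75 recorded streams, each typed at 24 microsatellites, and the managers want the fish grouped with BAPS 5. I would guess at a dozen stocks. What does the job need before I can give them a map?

A modest maximum K makes BAPS 5 miss clusters in large, worldwide human microsatellite data. That isn't established for trout, but a benchmark is cheap. I'll cluster whole streams ten times at K = 30 and record the best log marginal likelihood. Grouping streams also groups fish, so scores are comparable with identical fish, loci and model. Then I'll cluster individuals, starting from that partition if possible. If they score lower, I'll raise K, into the high hundreds if needed. Once they match or beat it, I'll draw the map.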